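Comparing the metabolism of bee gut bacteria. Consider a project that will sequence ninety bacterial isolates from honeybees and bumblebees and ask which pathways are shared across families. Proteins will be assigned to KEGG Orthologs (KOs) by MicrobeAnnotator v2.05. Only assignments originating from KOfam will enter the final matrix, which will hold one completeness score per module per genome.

Screen the assignments for KOs without bit score thresholds, and remove those calls before building the matrix. A KOfam origin is no assurance of quality, because this version accepts hits to such profiles at any score. They lift about an eighth of module scores and can make a short module appear complete in unrelated families.

Take the list of these KOs from the release used for annotation. If none occurs in your results, no removal is needed. Otherwise, review their e-values, exclude them and derive completeness afresh from the accepted hit with the lowest e-value per protein. Modules that change are unresolved, because any authentic members are excluded too.

Profiles with thresholds call for different handling. Keep their passing hits, then search the unfiltered output for each unannotated protein. When every hit with an e-value of at most 1e-5 and at least half the threshold score identifies the same KO, assign it. Expect roughly 13% more annotated genes, with weaker support than standard calls.

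Where a shared pathway depends on a rescued call or short module, report it only if reference alignments, conserved domains and nearby genes support it.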